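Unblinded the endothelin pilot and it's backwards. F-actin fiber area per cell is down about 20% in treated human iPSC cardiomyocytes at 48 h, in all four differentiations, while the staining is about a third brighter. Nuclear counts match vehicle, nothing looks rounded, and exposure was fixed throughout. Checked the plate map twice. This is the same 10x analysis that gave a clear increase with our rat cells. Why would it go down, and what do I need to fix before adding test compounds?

Most likely the endothelin worked and it's the readout that needs changing. In iPSC cardiomyocytes at 10x, endothelin can brighten actin and lower detected fiber area while cell area stays the same. Neonatal rat cells start small and spread markedly, whereas iPSC cardiomyocytes are often already flat and structurally immature, which may explain the difference. The reason for the drop is uncertain, but tighter, brighter bundles would cover fewer pixels. If your brightness is the mean within the fiber mask, 0.8 times 1.33 leaves total signal roughly unchanged.

Segmentation could contribute, because an automatic threshold rises with brightness and drops dim fibers even at fixed exposure. Overlay the masks and rerun with one fixed threshold per experiment. If the decrease disappears, thresholding was responsible. If it persists, image a few wells at 40x with α-actinin and a boundary stain such as wheat germ agglutinin. Denser fibers within unchanged or larger outlines support bundling, while smaller outlines suggest contraction, which needn't look like rounding.

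Before adding compounds, confirm the response independently with NPPB and NPPA qPCR after 24 hours of 10 nM endothelin. Then run a dose response and check that bosentan blocks it.

I'd make qPCR the primary readout, since both morphology and proBNP staining can miss compounds that raise these transcripts severalfold. Include a moderate control such as 10 nM bryostatin-1, and let imaging exclude compounds only if it reliably detects that control in your line. For support, stain perinuclear proBNP at 24 hours, adding brefeldin A for the last three. Transcripts don't prove growth, so pilot confocal volume or whole-cell area in subconfluent cultures if you need size. Keep fiber area and intensity as secondary measures, since a compound that merely loosens actin could otherwise look like a rescue.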